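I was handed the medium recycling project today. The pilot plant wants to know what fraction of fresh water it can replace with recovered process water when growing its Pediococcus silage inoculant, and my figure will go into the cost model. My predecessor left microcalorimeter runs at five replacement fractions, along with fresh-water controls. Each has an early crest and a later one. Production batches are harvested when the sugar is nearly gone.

Heat released so far tracks both the cells formed and the nutrient spent, so these runs can tell me about growth as food dwindles. Our batches finish under just those conditions. If I costed them from initial rates, I could miss a sensitive second phase, or poorer affinity masked by a higher maximal rate.

I'll put heat flow P against cumulative heat H and separate the two phases, never rezeroing H. After trimming the crossover and tail, I'll fit P = r0·H·(H0 − H)/(H0 − H + Hf) to each. That gives me the top rate r0, the exhaustion point H0 and the half-saturation constant Hf.

For every fraction and phase I need x = Hf,fresh/(Hf,fresh + Hf,recycled) and y = x·r0,recycled/r0,fresh. Both should remain near 0.5. If x sinks while y holds, apparent affinity has worsened, and I should still expect slower growth close to exhaustion.

I'll propose the largest fraction before either phase departs from the controls, provided that moving my fitting windows doesn't change the answer. Nobody has established how well this analysis transfers between laboratories, so I want one pilot batch timed to harvest before the figure is used.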